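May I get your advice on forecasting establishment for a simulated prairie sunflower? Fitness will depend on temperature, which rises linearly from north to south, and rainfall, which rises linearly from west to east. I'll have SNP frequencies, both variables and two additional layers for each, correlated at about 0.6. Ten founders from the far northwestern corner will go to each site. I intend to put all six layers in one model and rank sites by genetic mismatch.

Your plan is sound. Fitting layers individually pays off when drivers and proxies are mixed in mountainous or patchy simulations. Your drivers follow straight gradients, with moderate proxy correlations and a source at the environmental extreme. Under those conditions, a joint fit predicts well and outperforms Euclidean distance.

Estimate the coefficient matrix B from one latent factor mixed model with all six layers. For L SNPs, compute each site's offset as dᵀBᵀBd/L, scaling its difference from the source, d, like the predictors. Keep your joint model and favor the smallest offsets.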